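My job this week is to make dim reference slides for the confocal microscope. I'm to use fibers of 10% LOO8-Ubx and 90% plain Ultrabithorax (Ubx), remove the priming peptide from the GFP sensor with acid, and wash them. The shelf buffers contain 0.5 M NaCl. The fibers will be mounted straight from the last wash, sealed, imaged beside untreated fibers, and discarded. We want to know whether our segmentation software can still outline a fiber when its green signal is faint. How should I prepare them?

A rushed job would label these slides "zero fluorescence" and treat any glow as an instrument fault. Stripped fibers keep some residual fluorescence. Diluting the fusion to 10% reduces it, but the amount varies, so I have to measure it.

Do the shelf buffers need changing? Salt matters when these fibers must respond to fresh peptide. After stripping and washing at 0.3–0.5 M NaCl they regain no significant fluorescence, whereas 1.0–1.25 M allows recovery. But mine go straight from the wash to a sealed slide. They will never meet fresh peptide, so their ability to rebind it has no bearing on this job.

1. I'll pick fibers 10–20 µm across, since thicker ones hold more background and very thin ones break. I'll reserve some from the same batch as the untreated, bright comparison.

2. I'll strip the rest for 10 minutes in 0.1 M glycine-HCl at pH 2.0 with the usual 0.5 M NaCl.

3. I'll wash them three times, for 10 minutes each, in phosphate at pH 8.0 with 0.5 M NaCl. That clears away the acid and released peptide.

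4. I'll mount both sets in that wash buffer, so that a difference in pH can't explain a difference in brightness.

5. I'll set the laser and gain on the bright fibers, staying below saturation, and keep those settings for every slide. I'll take a transmitted-light image of each field too.

6. I'll record each fiber's mean green intensity, subtract that of a nearby empty area, and compare the software's outline with one drawn on the transmitted-light image.

That will give me a measured brightness for each reference fiber and show how well the software copes with it. I'll use the 0.5 M buffers as they are.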